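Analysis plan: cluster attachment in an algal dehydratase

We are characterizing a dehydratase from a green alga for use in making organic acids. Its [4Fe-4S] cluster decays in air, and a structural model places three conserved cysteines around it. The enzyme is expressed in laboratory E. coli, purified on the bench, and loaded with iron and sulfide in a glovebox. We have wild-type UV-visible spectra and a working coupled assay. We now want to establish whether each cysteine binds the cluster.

Ligand assignments will rest on spectra taken before and after reconstitution, and on the trend as more cysteines are removed. Testing only reconstituted single variants could mislead us. Excess iron and sulfide can probably refill a weakened site, leaving almost normal absorbance and roughly two-thirds of the activity.

1. We will make all three single alanine variants, all three doubles and the triple. The triple will be the candidate cluster-free control.

2. We will match air exposure across purifications and scan each protein immediately. Relative occupancy will be estimated as (variant A410/A280) / (wild-type A410/A280). This is the primary spectral comparison, because a single variant may show only about half the normal signal here.

3. We will reconstitute every protein identically, desalt, and scan again at matched concentrations. The reconstituted triple will measure nonspecific absorbance. Both sets of spectra will be reported side by side.

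4. Activity assays will begin with equal protein amounts, plotted on one axis, with enough replicates to resolve a 30% decrease. Variant loading will rise only if a pilot gives little signal.

5. We will vary enzyme amount and reaction time to find the linear range, since coupled assays can compress differences.

6. Any additional cysteine near the site will be replaced alone and with its neighboring candidate. A sharp extra loss in that pair would suggest that it acts as a substitute ligand.

7. We will check folding of the doubles and triple, and confirm cluster type by iron and sulfide analysis and EPR.

Low initial occupancy and progressive activity loss from singles to doubles to triple will support the assignments. An active single variant will not exclude a residue. Evidence for this tolerance comes from very few proteins, and many enzymes fail after one substitution, so the series must show how ours behaves. We will draw no conclusions about function in the alga.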